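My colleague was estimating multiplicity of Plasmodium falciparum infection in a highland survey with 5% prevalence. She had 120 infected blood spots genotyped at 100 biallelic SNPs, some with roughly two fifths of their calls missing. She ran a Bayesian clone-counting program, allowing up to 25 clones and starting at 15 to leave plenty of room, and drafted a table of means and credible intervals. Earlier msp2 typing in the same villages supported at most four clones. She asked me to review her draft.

The upper bound needs changing before this table is used. Her program, THE REAL McCOIL in categorical mode, does not reliably let homozygous calls rule out high counts. At low transmission, a generous maxCOI can leave most samples correct while placing a few single-clone infections in the teens. This inflates the mean, and the credible intervals can miss the truth. Her incomplete samples are at particular risk, as are any dominated by minor alleles.

She should refit with maxCOI = 4, justified by the msp2 typing, and lower M0 to 2. Beside each estimate she should list the fractions of missing, heterozygous and homozygous minor-allele calls, and flag high counts with little heterozygosity. She should then vary the cap and starting value separately and compare individual estimates. Homozygous samples that leap upward are artifacts, whereas strongly heterozygous samples stuck at four may justify a higher cap.

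The support for this comes from simulations in which the true maximum was known. Her maximum is less certain, so she should report the reruns too.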